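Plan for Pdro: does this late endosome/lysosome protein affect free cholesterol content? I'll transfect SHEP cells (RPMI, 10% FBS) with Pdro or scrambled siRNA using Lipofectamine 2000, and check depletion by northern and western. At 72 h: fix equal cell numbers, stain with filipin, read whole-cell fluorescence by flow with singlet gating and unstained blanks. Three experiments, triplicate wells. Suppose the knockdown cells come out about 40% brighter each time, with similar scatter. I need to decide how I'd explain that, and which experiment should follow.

Filipin binds unesterified cholesterol, so your readout suits the question. Larger or more autofluorescent cells could look brighter, but a 40% increase from either should show in your scatter or unstained blanks. Equal cell numbers limit differences in dye availability, and the scrambled control shares the serum and Lipofectamine exposure, so I see little reason to suspect a measurement artefact.

An off-target siRNA effect remains possible, because the blots confirm depletion without proving that it causes the phenotype. Nothing here particularly suggests one, and a second siRNA or a resistant rescue construct fits naturally into the follow-up.

I would read the result as Pdro depletion increasing free cholesterol per cell, reporting it as 40% more filipin signal. Flow cannot tell you where that cholesterol sits, so next I would image filipin with LAMP1, including the rescue and using U18666A as a positive control. Bright LAMP1-positive vesicles would suggest impaired cholesterol export from late endosomes and lysosomes, the leading hypothesis given Pdro's location. A general or plasma membrane increase would point towards altered uptake, synthesis, efflux or esterification. Lipoprotein-deficient serum with LDL add-back would then show whether the excess comes from LDL.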